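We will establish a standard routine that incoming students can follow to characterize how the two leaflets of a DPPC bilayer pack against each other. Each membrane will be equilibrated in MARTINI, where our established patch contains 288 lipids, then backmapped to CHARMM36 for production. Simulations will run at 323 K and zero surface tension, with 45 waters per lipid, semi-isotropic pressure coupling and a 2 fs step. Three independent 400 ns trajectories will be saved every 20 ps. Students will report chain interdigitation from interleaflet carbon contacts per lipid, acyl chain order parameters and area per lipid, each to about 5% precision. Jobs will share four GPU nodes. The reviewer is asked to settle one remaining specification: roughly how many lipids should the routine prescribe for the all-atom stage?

The easy choice is to keep 288 lipids, since backmapping preserves the patch. But that size was established in MARTINI, where lipids are cheap. In CHARMM36, each DPPC has 130 atoms and its 45 waters add 135, so we would carry about 76,000 atoms through 1.2 microseconds per membrane on four shared nodes. We should ask whether our measurements need that.

A large patch matters for long undulations, domains and lateral diffusion. We are measuring contacts, chain order and area, which are local properties with correlations typically extending a nanometre or two in a fluid bilayer. Taking a typical area of 0.63 nm² per lipid, 128 lipids give a box about 6.3 nm wide, comfortably beyond those distances and twice the usual 1.2 nm cutoff. Interdigitation occurs across the midplane, so a narrower box leaves its geometry intact. Collective ordering near the gel transition could demand more room, but 323 K is about nine degrees above it, and our hydration is ample.

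Would we lose too much precision? With a typical area compressibility modulus of 230 mN/m, instantaneous area fluctuations at this size are only about 2%, and the mean over three 400 ns runs will be much tighter. Chain order and contacts also average over many lipids and many chain rearrangements, so 5% should be comfortable. We could probably go smaller, but 128 leaves some margin for the contact measure while running a little over twice as fast as 288.

We should prescribe about 128 lipids, 64 per leaflet, building and equilibrating the MARTINI patch at that size before backmapping. I am confident that this is enough for all three measurements.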